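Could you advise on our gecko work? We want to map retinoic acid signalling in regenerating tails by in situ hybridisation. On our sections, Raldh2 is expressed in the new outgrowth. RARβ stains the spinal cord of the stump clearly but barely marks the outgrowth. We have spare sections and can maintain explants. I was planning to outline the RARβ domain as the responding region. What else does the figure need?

It needs evidence that your readout works in the outgrowth. The stump validates the probe, but sensitivity can differ between tissues. In the late chick tailbud, RARβ stays faint during active signalling, while Crabp2 reveals it. I don't know whether geckos behave similarly, so I would proceed as follows.

1. Make a gecko Crabp2 probe, confirming that the template is not Crabp1. Compare it with RARβ on adjacent sections. Their known response elements differ (DR1/DR2 versus DR5), although conservation in geckos needs checking.
2. Culture matched outgrowth explants with vehicle, RAR and RXR antagonists, or disulfiram to inhibit synthesis. Start from the chick conditions of 24 hours, 5 µM antagonists and 1-10 µM disulfiram, and check tissue health.
3. Include 100 nM all-trans retinoic acid in another group to test inducibility, and develop all stains together.
4. Map with whichever target loses staining in the outgrowth under inhibition. This is the deciding test.

If neither does, leave the region unresolved. Raldh2 expression alone does not guarantee that retinoic acid is made.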